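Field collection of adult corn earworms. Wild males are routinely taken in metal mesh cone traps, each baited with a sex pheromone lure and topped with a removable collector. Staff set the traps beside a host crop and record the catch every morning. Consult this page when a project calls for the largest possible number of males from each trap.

1. Wrap both cone and collector in white cheesecloth. Even after dark, males seem to find traps partly by their brightness against leaves, so relying on pheromone and bare metal sacrifices catch. Yellow cloth also works well.
2. Leave the entrance and funnel unobstructed so moths can climb inside.
3. Renew darkened cloth, since duller fabric catches fewer.
4. Measure your own improvement, which may be under one and a half times or severalfold. Run several wrapped and bare pairs with matching lures, exchanging places nightly so location does not decide the result.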